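What does an acceptance rule throw away? In metabolite mass spectrometry, an intensity filter can keep a compound's main ion while deleting the faint companions that software needs to work out its mass. Detection looks healthy, yet identification fails.

In food plants, *Listeria innocua* strains are fingerprinted with two DNA-cutting enzymes. Some resident strains resist one, possibly through DNA methylation, so demanding both fingerprints understates persistence. Both rules remove a whole class of real cases.

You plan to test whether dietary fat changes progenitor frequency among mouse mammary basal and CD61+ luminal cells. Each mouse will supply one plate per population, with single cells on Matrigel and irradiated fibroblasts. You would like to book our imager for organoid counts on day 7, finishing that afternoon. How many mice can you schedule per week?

The booking assumes that every progenitor grows enough to be seen. Small clones are your faint ions, and the luminal population, like the resistant strains, bears most of the loss. Expect to miss about half its productive wells. If diet alters clone size, it could also appear to alter frequency.

Let harvesting capacity set the number of mice, and book a second week. After imaging, harvest every well separately, empty-looking ones included, with 5 mg/ml dispase for 60–90 minutes at 37°C and then 0.25% trypsin/EDTA for 3–4 minutes. Replate on irradiated fibroblasts and count colonies 6–7 days later. For each mouse, report the fraction of positive wells separately from output per clone.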